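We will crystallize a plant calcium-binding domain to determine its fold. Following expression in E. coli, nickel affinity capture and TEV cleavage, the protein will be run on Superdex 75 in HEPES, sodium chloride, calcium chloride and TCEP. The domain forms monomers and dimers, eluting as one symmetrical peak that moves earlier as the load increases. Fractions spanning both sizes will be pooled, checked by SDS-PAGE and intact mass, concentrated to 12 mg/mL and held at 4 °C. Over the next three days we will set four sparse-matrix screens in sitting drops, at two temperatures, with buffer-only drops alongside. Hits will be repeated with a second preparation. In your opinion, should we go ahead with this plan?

Pooling monomers with dimers is the step that catches my attention, because a mixture can crystallize poorly, and neither SDS-PAGE nor denaturing intact mass would reveal noncovalent heterogeneity. If these were long-lived species, such as a monomer and a trapped domain-swapped dimer, I would expect two peaks or a shoulder at fairly fixed positions. One symmetrical peak that moves earlier with increasing load instead suggests association that equilibrates quickly during the run. Any narrow fraction would then re-equilibrate, so separating the sizes would cost protein and gain little. At 12 mg/mL the balance will shift toward dimer, and a growing crystal can draw on whichever form packs best.

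Could the sample change during three days in the cold? Disulfide-linked dimers are unlikely with TCEP present, and calcium in the buffer should favor a consistently loaded, stable domain. Slow swapping or proteolysis after the quality checks remains possible, but nothing described points to either, and storage at 4 °C should slow both. The crystallization drops will sit for longer than that anyway. A swapped arrangement would generally be apparent from the chain connectivity in a good electron density map.

The likeliest false lead is a calcium salt crystal, since sparse-matrix screens contain phosphate and sulfate. Such crystals would reproduce with a second preparation, so repetition alone would not expose them. The buffer-only drops address this directly, however, and diffraction would settle any doubtful hit. Some conditions will also contain citrate and compete for calcium, but across four screens that should cost only a minority of drops.

I would go ahead as planned. I am fairly confident that the pooling is appropriate and that none of these risks warrants a change. The main remaining risk is the ordinary one that this construct may not yield well-diffracting crystals, which the screens themselves will test.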